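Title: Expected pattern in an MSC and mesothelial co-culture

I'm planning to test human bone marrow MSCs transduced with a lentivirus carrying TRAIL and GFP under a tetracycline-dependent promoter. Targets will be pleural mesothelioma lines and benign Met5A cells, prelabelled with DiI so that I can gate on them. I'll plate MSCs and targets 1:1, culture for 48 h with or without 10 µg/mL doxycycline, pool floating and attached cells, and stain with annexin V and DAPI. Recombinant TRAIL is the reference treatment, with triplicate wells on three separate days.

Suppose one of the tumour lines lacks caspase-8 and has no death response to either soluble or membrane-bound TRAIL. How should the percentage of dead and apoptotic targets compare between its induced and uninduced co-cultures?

Doxycycline switches on TRAIL in the MSCs, and TRAIL kills neighbouring cells by clustering DR4 and DR5, which recruit FADD and activate caspase-8. Your line lacks that enzyme and responds to neither form of the ligand, so induction gives it no effective death signal. Gating on DiI keeps the readout on the targets, and pooling floating with attached cells captures those that have died.

The other difference between the wells is doxycycline itself, which could in principle cause death unrelated to TRAIL. At 10 µg/mL, roughly 20 µM, it can inhibit mitochondrial translation and slow growth somewhat, but substantial killing generally takes higher concentrations or longer than 48 h. You are measuring the fraction of cells dying, which modest slowing would barely alter.

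The percentage of dead and apoptotic targets should therefore be about the same in induced and uninduced co-cultures, with both near that line's background level. Recombinant TRAIL should also leave it at background, whereas sensitive lines should show a clear rise in annexin V staining on induction.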